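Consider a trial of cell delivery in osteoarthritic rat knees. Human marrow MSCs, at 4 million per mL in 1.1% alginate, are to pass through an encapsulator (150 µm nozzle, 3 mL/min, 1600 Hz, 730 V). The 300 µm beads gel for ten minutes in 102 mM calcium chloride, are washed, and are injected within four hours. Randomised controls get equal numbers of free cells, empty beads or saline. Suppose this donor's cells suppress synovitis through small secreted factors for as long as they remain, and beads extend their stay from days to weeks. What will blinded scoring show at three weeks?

Since suppression lasts as long as the cells remain, the comparison turns on whether encapsulated cells still function and their products escape. Small factors cross 1.1% alginate readily, and a 150 µm radius at this modest cell density presents little barrier to nutrients.

Processing might impair the cells, handicapping only the encapsulated group. The flow corresponds to roughly 3 m/s through the nozzle, so shear is appreciable, but exposure lasts around a millisecond or less. Vibration merely breaks up the jet, while the voltage charges droplet surfaces, leaving little field inside the conducting liquid. Ten minutes in calcium chloride is routine. Erasing the advantage would require severe, lasting loss of function, because the free cells will have been absent for most of the trial. Minor, transient stress is much likelier.

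Alginate could also irritate the synovium. With purified material, this is unlikely to outweigh sustained suppression, and the empty beads measure its contribution.

At three weeks, blinded scoring should therefore show the least synovitis in knees given encapsulated MSCs. Free-cell knees should score near saline, perhaps with a small residual benefit, and empty-bead knees should resemble saline or be slightly worse. Cartilage protection does not necessarily follow from the reduced synovitis.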